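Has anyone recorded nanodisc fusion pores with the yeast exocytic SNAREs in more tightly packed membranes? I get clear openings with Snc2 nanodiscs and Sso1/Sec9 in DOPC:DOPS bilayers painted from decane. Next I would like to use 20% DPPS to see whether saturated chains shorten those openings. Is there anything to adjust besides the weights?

Yes, change how the lipid reaches the hole. DPPS barely dissolves in decane, and keeping DOPS would abandon your packing question. Make a 30 mM lipid suspension in water, combine 5 µL with 1 µL of Sso1/Sec9 liposomes, and vacuum-dry it on the aperture for an hour. Add buffer inside the cup, press the top to expel the plug, fill the outer chamber, and brush on plain decane to reseal. Prepare the DOPS membranes identically and run them first, since your yeast proteins may not tolerate drying.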